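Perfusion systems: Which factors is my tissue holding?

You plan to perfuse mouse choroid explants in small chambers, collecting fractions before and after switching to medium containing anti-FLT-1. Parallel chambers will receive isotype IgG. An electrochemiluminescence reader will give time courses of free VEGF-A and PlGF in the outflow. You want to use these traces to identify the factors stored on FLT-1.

**What can go wrong:** A store produces a peak only if the antibody releases it, and collecting more fractions cannot make up for failed release. On plates of preloaded mouse FLT-1-Fc, retained VEGF-A signal falls with AF471, whereas PlGF-2 signal does not. It remains unclear whether that PlGF-2 is attached to the receptor or to the well. The finding covers one antibody at one dose and time, so check for it with your own reagents.

**What to do before perfusing:**

1. For each ligand, set up replicate receptor-Fc wells and Fc-only wells with the same blocking treatment.
2. Add ligand first, at 2 ng/ml, and leave it for two hours at room temperature.
3. Add antibody or isotype for six hours, with ligand still at 2 ng/ml. Cover doses below, at and above the expected explant exposure.
4. Wash and measure retained ligand in the detector's linear range. Subtract Fc-only values to remove the contribution from sticking.
5. Inspect the isotype wells. If they have little receptor-dependent signal, correct the blocking or detection and repeat. Otherwise, calculate what fraction of that signal the antibody removes.
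6. Validate both outflow assays. Standards should be unaffected by the antibody concentration in your fractions and should drop to background with 100 ng/ml FLT-1.

**How to read the traces:** When the working dose removes most of a ligand from the receptor, an antibody-dependent peak supports sequestration. A measurable trace with no peak then suggests a small store or rapid removal. A trace below the detection limit requires better sensitivity.

**If displacement is poor:** Record a flat trace as inconclusive. Receptor knockdown or local deletion increases free VEGF-A in mouse eyes, but its ability to expose a PlGF store is unproven. Try depletion first, verifying that the protein has gone, and measure the receptor-ligand complexes directly if depletion is impractical.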